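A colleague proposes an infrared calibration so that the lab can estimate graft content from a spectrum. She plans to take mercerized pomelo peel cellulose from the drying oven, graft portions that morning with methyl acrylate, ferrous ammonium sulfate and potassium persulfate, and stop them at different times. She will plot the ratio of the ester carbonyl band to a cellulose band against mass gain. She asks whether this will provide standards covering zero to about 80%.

The spectroscopy is reasonable, but the preparation needs to start a day earlier. Oven-dried, mercerized citrus cellulose grafted without soaking reaches a gain of only about 2%, so her standards would all sit beside the blank. After 24 h of stirring in water, it reaches more than 80%. The revised procedure is as follows.

1. Record the dry mass of each 0.5 g portion, and stir it gently in 100 mL of room-temperature water for 24 h. Measure the water, because grafting is much poorer at either 50 or 125 mL.
2. Warm the same flask to 40 °C, add equal molar amounts of the iron salt and persulfate, and stir for 10–15 min. A few millimolar of each is only an opening estimate, which she should refine on the top standard.
3. Add distilled methyl acrylate slowly, in the hood, to 0.24 mol/L.
4. React in air under a condenser at 55 °C. Give the top standard 120 min. Expect about 10% or less at 60 min, and try intervening times for the middle standards.
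5. Wash with water and Soxhlet-extract with acetone for 72 h. Free homopolymer would inflate both the weight and the ester band.
6. Dry to constant mass, divide the increase by the starting mass and multiply by 100.
7. Record the spectra, including an ungrafted blank, and fit the band ratio against those measured gains.

She need not add a nitrogen line, which does not raise the yield from soaked fiber in this setup. Nor should she trim the iron for fear of scavenging, since half the equimolar amount grafts less. The temperature and persulfate do matter, as working at 45 °C or halving the persulfate loses most of the graft despite soaking.

The plan should go ahead with every portion soaked, and she should make and weigh the top standard before preparing the rest.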